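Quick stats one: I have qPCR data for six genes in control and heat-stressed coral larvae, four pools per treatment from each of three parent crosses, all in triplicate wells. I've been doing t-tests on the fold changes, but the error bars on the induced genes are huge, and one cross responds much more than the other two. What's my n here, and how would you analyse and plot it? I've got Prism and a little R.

Your n is three crosses for claims about the population, or twelve pools per treatment for claims about these particular crosses, assuming pools were treated independently. The huge error bars probably come from using fold changes, which are skewed, and lumping the crosses together.

1. Average the triplicate wells, then calculate ΔCq for each pool against reference genes that are stable under heat. Do all statistics on this log scale.

2. For each gene, run a two-way ANOVA in Prism with treatment and cross as factors and four pools per group. The interaction tests whether the crosses respond differently, and Šídák comparisons give the heat effect within each.

3. To generalise beyond these crosses, run a paired t-test on the three pairs of control and heated means. Expect low power. A mixed model in R gains little with only three crosses.

4. Correct across the six genes, for example with p.adjust(p, "holm") in R.

5. Plot log2 fold change (negative ΔΔCq) against each cross's own control mean, with one panel per gene. Show every pool, including controls, grouped by cross, with means and 95% confidence intervals.

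I'd report the ANOVA as the main analysis and keep the strong responder, since that may be your most interesting result. Check its control ΔCqs, though, because a lower baseline can give a bigger fold change with the same heated expression.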